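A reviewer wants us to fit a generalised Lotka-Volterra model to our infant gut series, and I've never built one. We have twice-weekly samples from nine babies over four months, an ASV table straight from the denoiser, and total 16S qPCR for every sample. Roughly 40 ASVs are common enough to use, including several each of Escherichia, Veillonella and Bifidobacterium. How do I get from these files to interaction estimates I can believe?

I'd fit one regularised model across all nine babies, using 10 to 15 taxa. You have about 300 transitions, and 40 ASVs would mean 1,600 interaction coefficients, more than those data can support.

- Collapse the ASVs first. Escherichia has seven 16S copies, and Veillonella and Bifidobacterium also have several, so one organism can yield multiple ASVs that the model treats as interacting populations. Classify pairs that covary tightly within babies, BLAST them against complete genomes, and merge those that match exactly at separate loci in one genome. Ratios alone can't decide, because different organisms can hold a constant ratio, and true copies can drift when strains carry them in different proportions. Keep distant pairs separate. If no genome holds both of a close pair, fit it both ways, since your babies' strains may be unsequenced. Then group by genus or drop rarer taxa as needed.

- Multiply relative abundances by total 16S copies per gram. Replace isolated zeros with half the detection limit, and omit intervals before a taxon colonises from its own regression.

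- For each taxon, calculate the change in log abundance between consecutive samples, divided by the days elapsed. Regress this on the scaled abundances of all taxa at the start of the interval. The intercept estimates growth and the slopes estimate interactions.

- Use ridge regression in glmnet, including baby, age, feeding and antibiotics as covariates. Choose the penalty by leaving out whole babies.

To decide what to believe, check that the model predicts a held-out baby's next sample better than one containing only covariates and self-limitation. Bootstrap over babies and keep interactions whose sign holds in at least 95% of fits. Then simulate data with no interactions and realistic measurement noise to see how many your pipeline invents. Repeat qPCRs help here, because an error in the total shifts every taxon together, and noise alone produces apparent self-limitation.

MDSINE2 is a good alternative if you want measurement error modelled explicitly and can afford more setup and computing time.

If interactions don't improve prediction, report that and show the trajectories. Gut bacteria turn over much faster than twice-weekly sampling, so that is a legitimate answer to the reviewer.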